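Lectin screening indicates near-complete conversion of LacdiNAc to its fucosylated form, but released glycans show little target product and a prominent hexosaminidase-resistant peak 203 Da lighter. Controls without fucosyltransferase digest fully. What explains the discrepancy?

The likeliest product is an antenna carrying fucosylated GlcNAc without its terminal GalNAc. That accounts for the missing 203 Da, and the fucose would block hexosaminidase, explaining why only the controls digest. Soybean agglutinin or WFA binding falls whether GalNAc is masked or absent, so both that loss and gain of fucose lectin binding would misreport it as successful conversion.

There are three explanations to separate, since the peak alone cannot show how it arose.

1. GalNAc is removed after fucosylation by host hexosaminidases. An earlier harvest should then give more target. Process samples cold, and consider knocking down the enzyme (chiefly HEXO3 in the benthamiana apoplast).
2. The transferase fucosylates bare GlcNAc directly. If so, the peak will persist when you omit the GalNAc transferase, which is the most informative next control. Increase GalNAc transferase expression, target the fucosyltransferase later in the Golgi, or change enzymes.
3. The missing residue is GlcNAc from the other arm, if your target has one. The motif would then be intact and the lectin result correct, since fucosylated LacdiNAc also resists digestion.

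With your existing sample, treat with α1,3/4-fucosidase, inactivate it, then add hexosaminidase. Losing one HexNAc from the deprotected arm indicates fucosylated GlcNAc, whereas losing two indicates the intact motif. MS/MS can support this, although fucose migration makes protonated spectra unreliable, so permethylate first.

If GalNAc is missing, try Schistosoma mansoni FucTD or FucTE. In benthamiana they give mostly the intact motif, whereas hybrid pufferfish FucT9a gives substantial fucosylated GlcNAc. The balance may differ with your protein or host, so screen with an antibody specific for fucosylated LacdiNAc, then estimate each product's share separately by MS.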